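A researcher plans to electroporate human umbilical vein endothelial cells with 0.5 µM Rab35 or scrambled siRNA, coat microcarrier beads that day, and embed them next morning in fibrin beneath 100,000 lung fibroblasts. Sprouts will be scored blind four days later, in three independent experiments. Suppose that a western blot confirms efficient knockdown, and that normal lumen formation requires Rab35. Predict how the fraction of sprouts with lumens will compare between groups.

Both groups undergo the same electroporation, siRNA dose and fibroblast co-culture, so handling effects should largely cancel. One asymmetry is that only the knockdown can wear off. Scoring falls about five days after electroporation, when siRNA dilution or decay could allow some Rab35 to return. To erase the difference, however, the protein would have to recover early enough for defective sprouts to repolarize and open lumens. Silencing commonly lasts roughly four to seven days, and these cells divide fairly slowly in fibrin, so it should cover most of lumen formation. Late recovery is more likely to soften the effect than hide it.

The denominator could also differ, since Rab35 loss may alter sprout number or length. Scoring a fraction corrects for number, although not for the sprouts arising preferentially from poorly transfected cells. Such escapers would have to supply nearly all the sprouts to mask the defect, which is unlikely with efficient knockdown across the population.

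The fraction of sprouts with lumens should therefore be clearly lower with Rab35 siRNA than with scrambled siRNA. Most established control sprouts should have open lumens, while more knockdown sprouts will be solid cords or contain discontinuous cavities. Some lumens will remain because silencing is incomplete.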